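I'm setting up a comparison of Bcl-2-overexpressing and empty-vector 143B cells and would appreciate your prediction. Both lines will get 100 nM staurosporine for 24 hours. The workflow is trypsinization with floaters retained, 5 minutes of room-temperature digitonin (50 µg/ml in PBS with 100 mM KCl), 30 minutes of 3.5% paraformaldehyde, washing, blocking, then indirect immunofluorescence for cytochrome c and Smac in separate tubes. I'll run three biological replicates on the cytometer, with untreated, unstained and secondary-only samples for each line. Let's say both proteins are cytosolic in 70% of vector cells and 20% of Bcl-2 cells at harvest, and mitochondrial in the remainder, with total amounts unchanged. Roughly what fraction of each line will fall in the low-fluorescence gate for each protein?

I'll follow a cell that has already released both proteins. It may have detached during the 24 hours, but keeping the floaters brings it into the tube. Digitonin then perforates its cholesterol-rich plasma membrane, and its soluble contents drain into a vastly larger volume of buffer. By the time fixative arrives, little cytochrome c or Smac should remain, so it stains dimly. A neighbour with intact mitochondria keeps both and stains brightly. Unchanged totals at harvest therefore won't hide the difference.

I wonder whether Smac gets out in time, since anything left behind could be fixed in place and look mitochondrial. Cytochrome c is about 12 kDa, while mature Smac is an elongated dimer of roughly 40 kDa. Even allowing for hindered diffusion and exit through pores, I'd roughly estimate seconds to tens of seconds for either to escape. Smac would have to be around ten times slower, or mostly bound to something immobile, to survive five minutes. Its IAP partners are largely soluble, so I expect at most a somewhat brighter low peak.

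Next I consider the cell whose mitochondria are still intact. Could handling make it release the proteins? Trypsinization and spins add minutes to a day-long exposure, so few extra cells should cross that threshold. Digitonin can damage the outer mitochondrial membrane, and Bcl-2 wouldn't prevent that, but this membrane is cholesterol-poor and the treatment is brief and mild. Substantial damage would also show up as dim cells in the untreated samples. The KCl helps already released cytochrome c detach from membranes without opening intact mitochondria.

I therefore expect about 70% of vector cells and 20% of Bcl-2 cells in the low-fluorescence gate, for both cytochrome c and Smac. I'd place each gate between the dim and bright populations, using that line's untreated sample as the bright reference, since emptied cells may sit above secondary-only background.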